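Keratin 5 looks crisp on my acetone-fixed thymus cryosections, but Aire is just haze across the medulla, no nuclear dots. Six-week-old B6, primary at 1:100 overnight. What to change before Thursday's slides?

Change the fixation first. Acetone preserves keratins well but can leave nuclear proteins poorly retained, and a six-week-old B6 thymus should have plenty of Aire. Excess antibody or crossover from K5 are the next suspects.

1. Fix fresh sections in 4% paraformaldehyde for 10 minutes at room temperature, permeabilize in 0.2% Triton X-100 for 10 minutes, and block for an hour in 5% serum from the secondary's host.
2. Try the primary at 1:100, 1:300 and 1:1,000 overnight at 4°C, followed by three 10-minute washes, since background can bury the dots.
3. If the primary is rat, use a secondary adsorbed against both mouse IgG and the K5 antibody's host.
4. Image at 40x or 63x with DAPI, ideally by confocal, because the dots blur at low power. Expect speckled nuclei in a scattered minority of medullary epithelial cells.

Run a small trial tonight with both fixatives, including one section without primaries and one omitting only the Aire primary. Haze on both means secondary background or autofluorescence. Haze only on the second means K5 bleed-through or cross-reaction, so scan sequentially or stain Aire alone. If both are clean, the haze comes from the Aire primary.

If nothing gives dots, borrow directly conjugated clone 5H12, preferably in far red. Keep Thursday's sections unfixed at −80°C until you have seen the trial.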